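Skimming the quality checks on a zinc-finger protein, I would assume that bright tag fluorescence and a correct band meant a usable preparation. Apparently preparations that reveal no DNA-binding motif often pass both, and nobody knows why they fail.

Plant meiosis offers a similar trap. Chromosomes in a supposedly rescued mutant can appear mended at the first division and shatter at the second, probably once cohesion stops holding the fragments together. Each reassuring observation stops short of what matters.

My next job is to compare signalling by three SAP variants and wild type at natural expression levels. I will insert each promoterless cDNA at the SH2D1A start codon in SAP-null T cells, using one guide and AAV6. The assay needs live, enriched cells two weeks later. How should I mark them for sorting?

I am choosing a proxy, and it will flatter me if it can appear without the product. Independently driven GFP would be my convincing band or mended-looking chromosome. I could collect green cells lacking SAP and decide that every variant is inactive.

That is a real possibility at SH2D1A, though sparsely documented. Donors with a separately driven reporter downstream can give almost no cDNA expression despite a polyA, perhaps because the added promoter suppresses the native one. So better checking alone won't do. I will build each donor as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no added promoter. Wild-type SAP reaches normal levels this way and GFP tracks it. I will still stain each variant, since a substitution could destabilise the protein.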